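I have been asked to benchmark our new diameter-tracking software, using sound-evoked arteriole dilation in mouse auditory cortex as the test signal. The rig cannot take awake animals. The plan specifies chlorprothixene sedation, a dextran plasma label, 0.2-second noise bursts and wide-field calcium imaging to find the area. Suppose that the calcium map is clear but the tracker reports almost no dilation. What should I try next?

My benchmark assumes that the drug keeping the animal still leaves the test signal intact. But a sedative can act on the last link of a response, and activity in earlier links won't reveal that.

Here the neurons could fire while the arterioles barely move, and I would blame software that was reporting correctly. Chlorprothixene can do just this, possibly through smooth muscle alpha-1 receptors, and stretching the burst to 2 seconds doesn't rescue it. Reports from other labs are mixed, so I need to test our preparation.

Before touching the code, I'll use fresh mice on about 1% isoflurane, with no chlorprothixene even as premedication. I'll stay below roughly 1.5%, where responses reportedly shrink, let resting diameter settle, and allow for a late peak. Once hand measurements show dilation clearly exceeding silent trials, I'll score the tracker on those movies.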